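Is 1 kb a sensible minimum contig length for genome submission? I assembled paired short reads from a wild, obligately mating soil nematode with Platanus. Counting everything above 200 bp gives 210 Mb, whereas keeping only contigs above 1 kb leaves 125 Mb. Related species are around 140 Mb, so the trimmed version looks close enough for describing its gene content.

That steep drop is a warning. Heterozygous assemblies that shatter can swell roughly 50% with redundant scraps and still lack genuine sequence. Trimming merely conceals this.

Get expected heterozygosity, coverage and genome size from your read k-mers. Align the reads to the untrimmed draft, deduplicate, and calculate depth and SNPs per base. If both fall short, alleles have probably assembled apart. Regions where both run high suggest merged copies.

Then rerun with adjacent k-mer steps, as a change of one can rescue contiguity, and repeat the check before submitting.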